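Can a tagged protein pass inspection and still misbehave? I've read that the A2A adenosine receptor, with a bulky tag on its inner tail, binds blockers normally but needs far more activator to signal, probably because its signalling partner is obstructed.

Likewise, a light-driven pump tested in frog eggs can lose its current when a fluorescent protein is attached directly to its end. A working pump then looks inactive. In both cases, the attachment changes what the protein seems able to do.

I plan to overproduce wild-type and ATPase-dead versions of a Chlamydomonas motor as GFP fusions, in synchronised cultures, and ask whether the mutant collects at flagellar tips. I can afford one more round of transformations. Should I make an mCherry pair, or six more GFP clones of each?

I'd be trusting one labelled form to represent the protein, yet labels can break contacts or add them. GFP is my attachment, and a normal-looking wild type my reassuring check. Those cases lose function, whereas I might gain a phenotype: an overproduced ciliate kinase mutant can gather at tips with GFP but not mCherry, possibly because crowded GFP self-associates. My motor could similarly feign a retrieval defect.

So, mCherry. A tag can mislocalise the mutant alone, which neither tagged wild type, matched expression nor extra clones would expose. I'll keep promoter, linker and position constant, confirm that the retagged wild type works, and compare all four at similar expression, interpreting only accumulation seen with both tags.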